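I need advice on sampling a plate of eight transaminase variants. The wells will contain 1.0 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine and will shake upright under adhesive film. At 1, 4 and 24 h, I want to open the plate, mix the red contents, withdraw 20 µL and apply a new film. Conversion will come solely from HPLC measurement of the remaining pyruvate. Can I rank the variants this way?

Yes, you can. Replacing the film causes trouble when this donor's red precipitate has been collected on it by inverted shaking for measurement at 440 nm. In that assay, the discarded film takes the signal with it. You are measuring dissolved pyruvate by HPLC, so losing red material does not affect your result.

Spin the plate briefly before opening it to bring down droplets. Mix, take the aliquot, and quench it immediately in a fixed volume of a stop solution compatible with your column. Centrifuge or filter out protein and precipitate before injection. Reseal promptly to limit evaporation.

Carry pyruvate standards and an enzyme-free control through the same preparation, and make sure the pyruvate peak is resolved from the other components. Calculate fractional conversion as one minus the ratio of sample pyruvate to control pyruvate at the same time.

Keep the plate upright, change the film at each sampling, and rank the variants at a time point before the fastest have used up their substrate.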